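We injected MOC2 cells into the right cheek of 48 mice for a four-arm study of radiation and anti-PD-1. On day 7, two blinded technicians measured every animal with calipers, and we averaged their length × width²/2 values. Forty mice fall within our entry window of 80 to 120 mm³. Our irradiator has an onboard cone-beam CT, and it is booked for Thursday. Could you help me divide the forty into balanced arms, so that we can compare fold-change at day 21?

What stands out is an entry window around 100 mm³ in the cheek. Early tumors there are buried in muscle, so the caliper jaws enclose normal tissue, and a mouse with almost no tumor can qualify. Both technicians enclose that same tissue, so blinding and averaging leave the error in place. Your arms could match on paper while carrying quite different burdens. Take the baselines from CT instead.

1. Scan all 48 mice before allocation, without contrast, at 0.2 mm voxels. With five mice per scan, this takes about as long as calipers.
2. Segment automatically by symmetry, since tumor looks like neighboring soft tissue and hand contours vary. Threshold teeth and bone for landmarks, straighten the head, and register it to its mirror image.
3. Subtract the healthy side's tissue, filter the excess-thickness map, and sum its volume, correcting for voxel sizes changed by warping. This requires tumors confined to one side.
4. Inspect the overlays, then reposition and rescan several mice to estimate error. Measure some tumor-free cheeks blind with both methods to find each detection floor.
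5. Set a new entry size above the CT floor and well above rescan error. Be ready to postpone treatment, because 100 mm³ on CT may come considerably later.
6. Rank eligible mice by imaged volume and randomize each consecutive four across the arms.
7. Keep scanning through day 21, and calculate fold-change only between CT volumes.

If scanning falls through, randomize all the mice on a fixed day, drop fold-change, and compare later absolute volumes, hiding treatment and previous readings from the measurers.

The evidence for this approach is narrow, and CT's absolute accuracy is unverified. Plot caliper minus CT volume against size throughout the experiment to see how the two relate in your hands.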